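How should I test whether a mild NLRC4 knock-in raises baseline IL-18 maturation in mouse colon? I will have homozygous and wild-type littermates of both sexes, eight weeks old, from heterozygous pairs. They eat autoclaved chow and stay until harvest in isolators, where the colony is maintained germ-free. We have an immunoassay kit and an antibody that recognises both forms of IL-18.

Best answer: Most people would worry about mismatched genetic backgrounds, but your littermates take care of that.

A subtler issue is whether the controls get from their environment what you think only the test group has, which would shrink the contrast. Fungal mutants that need a nutrient can grow on plates made without it, possibly fed by neighbouring cells. In the gut, commensals induce IL-18 in wild types too, and this probably obscures mild inflammasome mutations. But that requires a microbiota, and your mice have none.

Do the ordinary littermate comparison, matched for sex. Flush, weigh and snap-freeze whole colon, assay the samples together, and normalize to total protein. Blot one mouse per lane to separate the 24 kDa precursor from the 18 kDa product, and claim increased maturation only if the smaller band is stronger in mutants.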